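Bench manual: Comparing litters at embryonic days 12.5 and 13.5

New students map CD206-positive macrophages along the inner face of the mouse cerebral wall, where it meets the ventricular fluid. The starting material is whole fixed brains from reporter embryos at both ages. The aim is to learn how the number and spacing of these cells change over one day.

Slide-mounted cryosections are customary, but they shed and scatter surface macrophages, distorting both number and spacing.

1. Embed unopened brains in agarose to support them during cutting.
2. Make roughly 500 µm vibratome slices, handling them minimally because the lumen is now exposed.
3. **Drip agarose over every slice before staining**, since this holds the cells in place. Set it beneath a coverslip, then lift the glass.
4. Label CD206 and ZO-1 through the gel, and count per surface area, avoiding the disturbed cut faces.

Validation remains sparse, so compare reporter images taken before and after labeling.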